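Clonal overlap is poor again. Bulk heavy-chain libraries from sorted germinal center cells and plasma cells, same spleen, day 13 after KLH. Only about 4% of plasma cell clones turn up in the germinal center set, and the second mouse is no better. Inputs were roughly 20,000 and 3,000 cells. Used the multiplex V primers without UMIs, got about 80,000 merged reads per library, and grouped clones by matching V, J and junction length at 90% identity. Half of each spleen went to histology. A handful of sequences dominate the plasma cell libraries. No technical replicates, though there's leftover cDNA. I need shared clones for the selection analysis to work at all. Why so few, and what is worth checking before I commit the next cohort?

My best bet is that most of your plasma cells are extrafollicular or unrelated to KLH, with limited sampling lowering the overlap further. At day 13, 4% is plausible. Individual germinal centers also hold different clones, so half a spleen misses some relatives. The dominant sequences could be real expansions, cells with very high transcript levels or PCR jackpots, which you cannot separate by read count without UMIs.

Start with the existing data. Split plasma cell clones by mutation load and, if available, isotype. Mostly unmutated or IgM clones, with better overlap among mutated IgG clones, point to biology. Remove singleton reads and recalculate, since errors can inflate the clone count. Also group both libraries together by V gene rather than allele, and check whether 85% identity changes much.

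Then amplify two independent aliquots of each leftover cDNA. If germinal center replicates share few clones, sampling or library preparation is limiting. If the dominant plasma cell sequences change, suspect jackpots. Good replicate agreement with poor overlap between populations favors different origins. Deeper sequencing helps only if rarefaction curves are still rising.

For the next cohort, use whole spleens, sort all available germinal center cells, enrich for switched or antigen-binding plasma cells, and add UMIs. Recent germinal center progeny appear to lose GL7 and may fall between your two gates. If you have a Blimp-1 reporter, collect B220-positive, IgD-low, CD95-positive, reporter-bright cells separately regardless of GL7, leaving out the GL7-negative dim cells, which tend to be germline. Check mutation loads in both, since this split may differ with KLH or later harvests. Pilot two mice around days 18 to 21 first. If sharing stays low, use S1pr2-CreERT2 fate mapping or a single draining lymph node, which you can sample almost completely.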